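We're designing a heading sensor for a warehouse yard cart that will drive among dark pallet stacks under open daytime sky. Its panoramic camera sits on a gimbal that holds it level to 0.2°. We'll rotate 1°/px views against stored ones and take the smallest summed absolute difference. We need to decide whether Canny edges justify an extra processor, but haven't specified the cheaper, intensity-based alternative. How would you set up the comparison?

Most people would worry first about tilt, since a few degrees of pitch can wreck coarse edge matching, but your gimbal takes care of that.

I'd look instead at a side effect of the expensive option. Adding up raw differences gives most influence to the strongest contrast, whether or not it is trustworthy. A transform that happens to flatten large plain regions changes that weighting, and can seem indispensable when a trivial operation would help just as much.

In your yard the strongest contrast is likely to be sky against pallets, and an edge map turns plain sky into zeros. Among simulated grass tussocks, raw pixels do badly under bright sky, probably because they lock on to near silhouettes that shift with position, yet blacking out the sky can bring them level with edges at 1°/px. Pallets may behave differently, but I suspect that a raw comparator could sell you a processor you don't need.

Make the cheap candidate greyscale with its sky set to zero, in both stored and live views. Pick the threshold from your histogram, and inspect the mask, especially over sunlit concrete. Zero isn't an optimised value, so check that it really narrows the gap between sky and terrain. Run this beside raw greyscale and Canny at increasing sideways offsets, recording where 10% of positions miss by more than 22.5°. Repeat with something blocking part of the view, since edges may earn their cost there. Buy the processor only if edges outperform the blacked-out version in conditions the cart will meet.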